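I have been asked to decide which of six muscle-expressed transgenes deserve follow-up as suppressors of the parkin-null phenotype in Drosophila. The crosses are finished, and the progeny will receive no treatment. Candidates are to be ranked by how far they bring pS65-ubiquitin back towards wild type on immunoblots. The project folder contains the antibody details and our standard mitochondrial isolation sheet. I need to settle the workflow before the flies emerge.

I should rank these lines using RIPA extracts of entire flies. Suppression can only be measured against a clear mutant elevation, and isolating mitochondria removes much of that elevation. The swollen, ruptured organelles bearing the mark probably separate differently from normal ones. A transgene that improved their shape might even improve their recovery and so appear to make matters worse.

For each replicate I will bead-beat ten 2–3-day-old males in 180 µL of cold RIPA with protease and phosphatase inhibitors. After 10 minutes on ice come two clearing spins at 21,000 × g, lasting 5 and 10 minutes. Ages must match because the mark increases as flies get older.

Every gel gets 30 µg per lane and includes wild type, Pink1-null and parkin-null with the driver alone. With S as signal divided by total-protein stain, I will calculate:

Suppression = (S of parkin control − S of candidate) / (S of parkin control − S of wild type).

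Unless that denominator comfortably exceeds the scatter between replicates, I will not rank anything.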